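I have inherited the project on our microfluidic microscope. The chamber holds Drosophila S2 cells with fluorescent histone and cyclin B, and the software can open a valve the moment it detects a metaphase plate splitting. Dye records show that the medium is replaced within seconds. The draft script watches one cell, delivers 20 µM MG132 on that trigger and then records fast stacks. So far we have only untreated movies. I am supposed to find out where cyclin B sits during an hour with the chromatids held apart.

The detail that matters is that these are S2 cells, in which MG132 needs roughly 30–60 minutes to act. A fast valve only gets the drug to the cell surface. My triggered cell would destroy its remaining cyclin B and exit before inhibition took hold. Slow uptake is the likely reason, though that is untested. The script would suit human U2OS or RPE1 cells, where dosing at onset or 1–2 minutes earlier works.

I cannot predict separation half an hour ahead, so I will remove the trigger and choose cells after dosing.

1. With drug-free medium in the chamber, I will save many metaphase positions, without favouring cells that look ready to split.
2. I will take one baseline round, allowing about five minutes per round.
3. I will then switch to 20 µM MG132, log the time and keep the drug present throughout.
4. I will revisit all positions for at least an hour, using the detector only to timestamp onsets. The earliest cells should exit normally, which is no reason to stop.
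5. I will keep cells that separate about 30–60 minutes after the switch. Any still in metaphase after that will probably remain there.
6. I will move the fast stacks to the selected cells, booking at least two hours from dosing.

A real arrest should show condensed, separated chromatids, no new nuclei and lingering cyclin B, especially at centrosomes. In a spare chamber, 10 µM RO-3306 after 30–60 minutes of arrest should cause almost immediate exit. I will score whole movies because cells can drift back to a metaphase-like arrangement, and compare localisation with untreated anaphases because Cdk1 stays active.

The window rests on few cells at one dose, and the yield is unknown. On day one I will check it by plotting each outcome against onset time minus addition time.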